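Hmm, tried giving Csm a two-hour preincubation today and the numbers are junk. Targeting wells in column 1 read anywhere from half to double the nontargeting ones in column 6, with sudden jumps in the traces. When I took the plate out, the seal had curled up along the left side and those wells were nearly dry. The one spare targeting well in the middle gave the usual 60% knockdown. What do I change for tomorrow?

Fix the seal and move the reactions inward. Column 1 dried out, which concentrates the mix, stops expression and disturbs the optics, so discard those readings. The middle well suggests Csm survived the preincubation, but one well can't tell you whether the head start helps.

Tomorrow, leave the outer two rows and columns free of samples and fill nearby empty wells with water. Put targeting and nontargeting triplicates in alternating positions so location can't masquerade as knockdown. Use a fresh seal rated for your temperature on a dry plate, and press it down with a roller, especially around the rim.

If you peeled back the seal to add reporter, that may be why it curled. Do the two hours in capped tubes instead, then add reporter, dispense, spin briefly and seal once. Preincubate the nontargeting mix identically, because lysate loses activity as it sits, and include a pair of conditions without preincubation to see whether you gain anything. If you don't, go back to adding all plasmids together, since a head start can cost some Csm systems their knockdown.

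Check the seal after the first hour. If it lifts again, switch to a heat seal or a fitted silicone mat, reading from below if the cover is opaque and the plate has a clear bottom.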